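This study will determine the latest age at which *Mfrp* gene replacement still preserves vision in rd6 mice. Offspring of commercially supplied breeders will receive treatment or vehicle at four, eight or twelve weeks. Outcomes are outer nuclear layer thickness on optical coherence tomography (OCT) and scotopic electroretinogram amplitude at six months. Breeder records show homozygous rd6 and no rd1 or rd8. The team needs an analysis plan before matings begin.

**Prerequisite.** The treatment window can be estimated only if MFRP loss is what drives degeneration. Commercial rd6 stock can also harbor *Pde6b* rd10, an exon 13 mutation invisible to the exon 7 rd1 test. Homozygotes have no detectable outer nuclear layer by six weeks. Replacing *Mfrp* would not correct their second defect, so they would count as treatment failures and could make the window appear to close early.

**Founder eligibility.** Before any mating, we will complete each founder's rd6, rd1 and rd8 record with a separate exon 13 amplicon, Sanger sequenced at c.1678C>T. Coding-strand calls will be wild-type for C only, carrier for both peaks, and homozygous for T only. Appearance cannot substitute, because carriers lack detachment yet two of them produce about one quarter homozygous pups.

**Breeding.** Only rd6 homozygotes that are wild-type at the other three sites will supply study animals. Carriers will be replaced or crossed to noncarriers, with clean rd6 homozygotes selected from the progeny. We will bank DNA and screen all imports.

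**Surveillance.** Untreated first litters will undergo OCT at four and six weeks, so that inherited detachment cannot be mistaken for injection injury. Detachment or severe thinning in a subset will pause enrollment from that family. Later generations will also be monitored.

**Unexplained cases.** Affected and unaffected relatives will have whole genomes sequenced at about 30-fold coverage. For an affected-by-unaffected cross with mixed offspring, we will apply recessive (affected homozygous, unaffected heterozygous) and dominant (affected heterozygous, unaffected wild-type) filters, rank coding variants first, and confirm candidates in additional animals.

**Primary analysis.** In the verified cohort, we will estimate the treatment-minus-vehicle difference at each age, accounting for litter, and report the latest age with evidence of benefit.

**Limits.** This contamination is known from a single colony, and its prevalence and source are unsettled. We will therefore report our own founder genotypes.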